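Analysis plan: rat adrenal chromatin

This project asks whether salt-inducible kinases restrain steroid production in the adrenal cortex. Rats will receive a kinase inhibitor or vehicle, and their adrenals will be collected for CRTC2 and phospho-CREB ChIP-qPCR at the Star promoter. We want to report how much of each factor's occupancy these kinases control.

Attribution will begin with plasma hormones. ACTH acts upstream of these kinases through protein kinase A, so any drug-induced ACTH rise would be folded into a simple comparison with vehicle. The concern comes from mouse kidney, where YKL-05-099 can raise parathyroid hormone and produce a hormone-sized phospho-CREB signal, while SK-124 can recruit CRTC2 and raise neither. Reports of that rise are inconsistent, and an adrenal counterpart needs its own check.

We will follow ACTH and corticosterone from 30 minutes to 24 hours, including harvest, with identical handling across groups. The arms will be two structurally unrelated inhibitors, their vehicles, and ACTH. A pilot will set each arm's collection time and seek an inhibitor that leaves ACTH unchanged.

Occupancy will be expressed as treated percent input divided by vehicle percent input, with weak baselines flagged. Changes under both inhibitors will count as probably on-target. Changes restricted to ACTH and an ACTH-raising drug will count as probably hormonal, provided the other drug recruited CRTC2. Blocking ACTH signaling should remove only the hormonal changes.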